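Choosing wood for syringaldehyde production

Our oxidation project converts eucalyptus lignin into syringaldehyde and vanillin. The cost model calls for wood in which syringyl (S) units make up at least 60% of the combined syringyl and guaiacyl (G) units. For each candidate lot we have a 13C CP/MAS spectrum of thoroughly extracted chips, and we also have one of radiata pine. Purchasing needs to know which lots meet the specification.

The usual first move is to subtract the scaled pine and treat what remains as S. That gives roughly half the S/G ratio, probably because pine's own 153 ppm shoulder erases S intensity. The ranking mostly holds, but good lots would fail a fixed cutoff.

1. Describe one typical spectrum with pseudo-Voigt components at 153 ppm (S), 148.5 and 146.5 ppm (G), and any overlapping neighbors. Start at 90% Gaussian and limit shifts to about 0.1 ppm to preserve the assignments.

2. Apply that model to every lot, freeing only the amplitudes, so that all lots are judged alike.

3. Calculate R = A(153) / [A(148.5) + A(146.5)] from the areas. The S fraction is R / (1 + R), so passing requires R of at least 1.5.

4. Redo the analysis about seven times, from 90% to 10% Gaussian, to reveal verdicts that depend on starting values.

5. Before ordering, test borderline lots and a few others by HSQC. The fitting method derives from poplar, and findings in other laboratories are mixed.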